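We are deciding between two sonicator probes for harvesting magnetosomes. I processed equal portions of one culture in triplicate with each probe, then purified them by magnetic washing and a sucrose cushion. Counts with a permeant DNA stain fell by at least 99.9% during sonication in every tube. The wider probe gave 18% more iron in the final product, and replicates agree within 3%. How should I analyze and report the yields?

A quick ranking by iron can reward poorer lysis when many cells stay intact, because they can survive magnetic washes and sucrose while holding iron that is mostly not magnetite. At 90% lysis, that can add roughly 25–45%.

Your counts, however, show at least 99.9% lysis throughout. That limits the estimated excess to under half a percent, far below your 18% difference. Go ahead and use total iron as magnetosome mass. Report iron per gram of starting cells, give the difference with its confidence interval, and choose the wider probe for yield.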